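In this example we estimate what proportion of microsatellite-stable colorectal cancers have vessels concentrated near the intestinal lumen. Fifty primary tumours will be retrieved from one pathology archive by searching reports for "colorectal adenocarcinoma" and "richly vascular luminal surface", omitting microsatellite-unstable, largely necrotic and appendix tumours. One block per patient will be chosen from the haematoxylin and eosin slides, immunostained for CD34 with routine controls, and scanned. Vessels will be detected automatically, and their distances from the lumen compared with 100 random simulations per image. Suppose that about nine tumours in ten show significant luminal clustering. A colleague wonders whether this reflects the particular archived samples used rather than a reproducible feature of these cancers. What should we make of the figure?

Nine in ten cannot be taken as the proportion among microsatellite-stable colorectal cancers, and it is probably an overestimate. Searching for "richly vascular luminal surface" selected tumours in which a pathologist had already seen much the same feature that we then measured. Tumours without it had little chance of entering the sample. The staining and simulations can confirm that clustering is real in these cases, but they cannot undo that selection, and the same search in another archive would reproduce the bias. To estimate prevalence, we should drop the vascular phrase, take consecutive or randomly chosen eligible cancers, and select blocks containing the luminal surface without regard to their vascularity.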